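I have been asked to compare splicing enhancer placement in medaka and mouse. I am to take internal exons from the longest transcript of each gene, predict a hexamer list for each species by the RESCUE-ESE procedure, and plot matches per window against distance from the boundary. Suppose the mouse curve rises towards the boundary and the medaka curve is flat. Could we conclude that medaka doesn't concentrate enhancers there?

I would be changing the detector whenever I changed the specimen. With that arrangement, a difference in output can come from either, and the output alone cannot say which. My detectors are the two predicted lists. If the medaka list contained many false motifs that are commoner in exon interiors, they could cancel a real rise, and I would report an evolutionary loss that never happened.

Zebrafish shows why a native list needn't be trustworthy. Its hexamers are mostly C-rich and A-poor and favour amino acids that its exon boundaries avoid, although those boundaries look much like a mammal's. That probably reflects faulty prediction. I can't assume that medaka shares the problem, so I need evidence that doesn't pass through the list.

Before plotting, I'll compare the bases in shared and medaka-only motifs with coding sequence and verified enhancers. I'll fit each amino acid's frequency against distance over codons 2 to 34, in both species, and rank-correlate those slopes with representation in each list. I want a negative value. If medaka's slopes differ from mouse's, the biology may really differ, and I shouldn't borrow mouse motifs. If they agree, but its list has odd composition and a positive correlation, I'll rescan both species with a common set that passes the same test.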